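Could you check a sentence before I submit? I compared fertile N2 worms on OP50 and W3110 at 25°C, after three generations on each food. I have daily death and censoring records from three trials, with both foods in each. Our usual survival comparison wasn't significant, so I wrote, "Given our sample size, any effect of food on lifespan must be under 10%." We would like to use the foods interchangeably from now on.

Please remove that sentence for now. If your usual comparison is logrank, its p-value cannot supply that bound. Under your conditions, food mostly shifts deaths among young adults, and the curves meet or cross afterward. Logrank can then miss an effect well above 10%.

First, subtract the Kaplan-Meier mean lifespans and calculate a confidence interval for the difference. That interval tells you which effects you can exclude, whereas a hazard ratio would not. Add the ages at 75% mortality.

Second, run a generalized Wilcoxon test, which gives early deaths more weight: `survdiff(Surv(day, dead) ~ food + strata(trial), data = worms, rho = 1)` in R. Present it as post hoc, next to logrank, however it turns out.

Third, compute −ln(1 − deaths/number at risk) daily, average over trials, and plot by age on a log scale. See whether an early gap closes, and whether each trial agrees.

Finally, run new trials, ideally bringing you to five or more, with Wilcoxon chosen in advance. If the new data alone confirm an early benefit, call it reduced early mortality. Slower aging would need other evidence.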